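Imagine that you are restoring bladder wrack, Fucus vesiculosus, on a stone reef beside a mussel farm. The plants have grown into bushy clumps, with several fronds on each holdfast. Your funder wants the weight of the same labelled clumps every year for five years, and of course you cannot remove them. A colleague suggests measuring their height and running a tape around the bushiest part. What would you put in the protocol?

Put the tape low, around all the fronds 2–3 cm above the holdfast, and do that from the very first year. Use the same height and tension each time, and record length to the longest tip as well.

Why give up the bushiest part? On clean specimens it will probably predict weight better. But think about the summer when mussel larvae settle on your reef. As they grow, your tape takes in their shells, and with girth squared, a tenth more girth looks like a fifth more seaweed. Try to clear them, and you break fronds that their threads have stitched together. You need a measurement that still works in that year, even if it fits less well.

To get weights, measure unlabelled clumps the same way, then cut, clean and weigh them. Regress log weight on the log of length times basal girth, and correct for bias when you back-transform.

Now, this advice comes from limited field experience with Ascophyllum. For bladder wrack, build your own calibration, check that basal girth improves on length alone, and measure some clumps twice.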